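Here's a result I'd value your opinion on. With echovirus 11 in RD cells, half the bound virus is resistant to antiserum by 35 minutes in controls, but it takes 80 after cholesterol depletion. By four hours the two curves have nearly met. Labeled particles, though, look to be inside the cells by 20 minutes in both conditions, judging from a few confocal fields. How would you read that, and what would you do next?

Cholesterol depletion seems to slow infectious entry about twofold without preventing much of it, assuming the raw no-serum counts are similar. The images don't contradict that. Most labeled particles never infect, and confocal struggles to distinguish internalized virus from virus in surface pits that antibody can still reach. Antibody escape can also lag behind uptake, and even uncoating, so 35 and 80 minutes needn't be internalization times, though that is uncertain for echovirus. The late convergence could reflect cholesterol recovering, particularly if you use serum-containing medium.

Next I'd stain unpermeabilized cells on ice with the antiserum and a second fluorophore at 0, 20, 40 and 80 minutes, scoring about 50 cells per condition. If depleted cells retain more accessible particles, uptake is delayed. If both internalize equally, the delay may come after uptake, or the infectious minority may behave differently or recycle to the surface. Neutral red virus with timed illumination would show whether uncoating lags too. Compare fold delays between assays rather than subtracting their half-times.

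Include cholesterol add-back, since rescue would make nonspecific damage unlikely.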